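Gene disruption is meant to reveal which genes a malaria parasite can live without. When no mutant appears, the gene looks indispensable, but an awkward construct gives the same outcome. In a largely redundant gene family, such technical failures may account for most of the apparently essential genes.

Sequencing hybrid yeast is meant to reveal rare stretches where only one parent's version remains. Very short stretches can be spurious even at high coverage, probably because a few of the many markers are misread. In each case, the method's own slips pass for the thing being sought.

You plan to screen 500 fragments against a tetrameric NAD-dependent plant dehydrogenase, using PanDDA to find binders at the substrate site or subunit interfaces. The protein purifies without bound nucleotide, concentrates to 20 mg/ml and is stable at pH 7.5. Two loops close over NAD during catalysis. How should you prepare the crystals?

Hundreds of samples will be searched for anomalies, so any unrelated source of differences has hundreds of chances to imitate success. In an empty enzyme, those two loops may lie differently from crystal to crystal. Like a failed construct or a misread marker, each odd conformation would enter your results, exaggerating binding and hiding real ligands.

The geneticists must verify doubtful calls afterwards, whereas you can prevent many of yours. We recommend holo crystals, because mobile cofactor loops can ruin an apo screen however well it diffracts. Mix the protein with 5 mM NAD before setting drops, aiming above 95% occupancy, estimated as L/(L + Kd), where L is free NAD in the drop. Omit substrate. If a mock soak weakens the cofactor density, supplement the soak with NAD. Before committing the library, check for recurring loop events in about 40 solvent-only crystals and a few fragment soaks.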